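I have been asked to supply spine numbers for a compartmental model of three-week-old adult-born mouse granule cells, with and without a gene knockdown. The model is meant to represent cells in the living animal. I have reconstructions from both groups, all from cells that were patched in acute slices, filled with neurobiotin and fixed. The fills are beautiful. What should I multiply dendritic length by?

I shouldn't use the raw densities. Young granule cells prepared this way can show about 45% fewer spines than perfusion-fixed ones, however bright the fill. The gains associated with slicing concern unpatched CA1 neurons and don't carry over.

I'll take control density from perfused tissue matched for cell age and layer, or provisionally divide our filled density by 0.56. Then I'll apply our knockdown-to-control ratio, since the drop appears roughly proportional across groups. Evidence for the factor is thin, so I'll also run 0.4 and 0.75 and request a perfused pilot.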